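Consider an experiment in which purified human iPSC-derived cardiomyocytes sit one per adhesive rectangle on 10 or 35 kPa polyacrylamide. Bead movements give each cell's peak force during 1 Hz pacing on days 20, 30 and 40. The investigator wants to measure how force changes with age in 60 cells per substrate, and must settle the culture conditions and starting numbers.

Write a cell's final force as F40 = F20 × g, where g is its fold change. We observe g only if the cell remains measurable, which happens with probability p.

Choosing the medium that gives the strongest young cells maximizes F20. Yet F20 cancels from F40/F20, leaving the experiment dependent on g and p. Glucose raises early size and force but lowers both g and p, especially on stiff gels. Lactate preserves them better, possibly by favoring oxidative metabolism.

It follows that cells should stay in their purification medium through replating and up to day 40, with no glucose interval. Supply glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate every two days.

The starting count is 60/p. With p near one third on soft gels, that is about 180, and stiff gels need more. Roughly lognormal forces make exp(mean(ln g)) the appropriate summary. Report p with it, since only survivors contribute.

The premise about media has limited support and varies among laboratories. Test it by estimating g and p in both media at each stiffness through day 40.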